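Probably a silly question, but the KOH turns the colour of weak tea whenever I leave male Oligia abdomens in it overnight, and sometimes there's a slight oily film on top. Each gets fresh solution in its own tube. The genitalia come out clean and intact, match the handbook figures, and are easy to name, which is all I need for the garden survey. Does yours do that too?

Yes, that's entirely normal for moth abdomens left in KOH. The tea colour comes from digested soft tissue and pigment leaching from the scales and cuticle. The film is fat from the abdomen that the alkali hasn't completely turned to soap, and it varies with the reserves each moth had left, which is why you only see it sometimes.

Since the genitalia come out clean, intact and easy to name, there is nothing to change. Overnight at room temperature in about 10% KOH is standard, and fresh solution in separate tubes also keeps the specimens from getting mixed up.

If the film ever clings to an abdomen as you lift it out, this will shift it:

1. Rinse the abdomen in water with a trace of washing-up liquid.
2. Brush it gently in 70% alcohol to remove any remaining grease and loose scales.
3. Dissect it in a clean drop as usual.

Otherwise, carry on as you are.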